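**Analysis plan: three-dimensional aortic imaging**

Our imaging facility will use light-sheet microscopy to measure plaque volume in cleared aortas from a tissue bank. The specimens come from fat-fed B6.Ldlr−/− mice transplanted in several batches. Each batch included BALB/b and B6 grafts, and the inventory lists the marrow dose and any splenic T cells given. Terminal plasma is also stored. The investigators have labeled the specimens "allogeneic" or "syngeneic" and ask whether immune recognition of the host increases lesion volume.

The two labels also separate macrophages of a resistant strain from those of a susceptible strain. That inherited difference can apparently exceed the effect of alloreactivity, leaving allogeneic specimens with less plaque despite a damaging T-cell response. Measuring volume more precisely cannot remove this bias.

1. We will use the inventory to divide each label into marrow-only and marrow-plus-T-cell recipients. If BALB/b marrow-only specimens are missing, we will request a new cohort.
2. Our main estimate will be the increase in mean volume with added T cells among BALB/b graft recipients, adjusted for batch.
3. The corresponding B6 increase will serve only as a specificity check and should be near zero. A model containing batch, donor, T cells and the donor-by-T-cell interaction will test whether the increases differ.
4. We will assay plasma lipoproteins, because extra plaque need not mean direct arterial attack.

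Findings elsewhere are inconsistent, so the analyst should check for a donor effect among marrow-only specimens. Our conclusion will concern added alloreactive T cells and will not rank the two transplant types overall.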